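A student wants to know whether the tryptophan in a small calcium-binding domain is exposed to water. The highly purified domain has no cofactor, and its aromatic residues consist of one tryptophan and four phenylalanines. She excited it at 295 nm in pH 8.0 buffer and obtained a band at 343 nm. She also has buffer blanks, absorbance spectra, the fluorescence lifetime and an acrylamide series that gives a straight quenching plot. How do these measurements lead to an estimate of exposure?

Begin with the source of the light. After buffer subtraction, the signal is the sum of emission from everything in the protein that absorbs at 295 nm.

Neutral tyrosine barely absorbs there, but tyrosinate does, and it emits at 340-345 nm. Because some protein tyrosines ionize near pH 8, a band like this one would often call for measuring a tryptophan-free variant first. This domain, however, contains no tyrosine, and phenylalanine is not excited at 295 nm. The sum has one term, so the ordinary analysis applies.

1. An excited tryptophan with lifetime τ₀ loses its excitation at a total rate of 1/τ₀. If its radiative rate is kf, the intensity F₀ is proportional to kfτ₀.

2. Acrylamide at concentration [Q] adds a collisional route with rate kq[Q]. The intensity F is then proportional to kf/(1/τ₀ + kq[Q]).

3. Dividing the first expression by the second gives F₀/F = 1 + kqτ₀[Q], which is a straight line.

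4. To apply it, subtract the blanks and correct each reading for dilution and for acrylamide's absorption of the exciting light. In a standard 1 cm cell at low absorbance, multiply by approximately 10^((Aex + Aem)/2), using the absorbances at the excitation and emission wavelengths.

5. Plot corrected F₀/F against [Q], fit the slope K, and calculate kq = K/τ₀. This division matters because a longer-lived residue is quenched more at the same accessibility.

6. Compare kq with the usual range. A fully exposed protein tryptophan gives a few times 10⁹ M⁻¹ s⁻¹, and a deeply buried one gives roughly a tenth of that or less.

7. Check this against the peak. Polar surroundings lower the energy of the excited state, moving emission from about 330 nm or below toward 350 nm.

The student can read her 343 nm band as a partly exposed tryptophan and report kq as its accessibility.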